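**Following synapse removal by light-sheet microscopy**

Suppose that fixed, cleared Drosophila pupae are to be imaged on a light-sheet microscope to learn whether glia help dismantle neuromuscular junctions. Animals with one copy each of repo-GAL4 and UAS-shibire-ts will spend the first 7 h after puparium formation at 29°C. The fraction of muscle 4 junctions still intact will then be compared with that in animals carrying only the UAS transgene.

This design needs a third genotype from the outset. Under these conditions, repo-GAL4 by itself leaves at least half of junctions intact, whereas UAS-only animals dismantle almost normally. Most of the difference between the two planned groups can therefore arise without shibire, whichever microscope records it.

Cross the driver to the background strain used for the UAS control. Rear all three genotypes together at 18°C, warm them as white pupae, and score the image stacks blind. Report both controls, and attribute to shibire only the arrest exceeding that in driver-only animals.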